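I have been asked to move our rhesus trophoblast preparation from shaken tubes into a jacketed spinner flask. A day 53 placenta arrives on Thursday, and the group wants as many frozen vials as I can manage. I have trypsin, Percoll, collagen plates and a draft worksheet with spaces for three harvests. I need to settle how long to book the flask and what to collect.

Three harvests could leave my best cells in the flask. With mild trypsin, the plentiful trophoblasts that attach and freeze well can emerge late, so I will plan for eight.

At 37 °C, I need two unstirred 10-minute rounds, in 0.1% and then 0.2% trypsin, followed by six stirred 30-minute rounds in 0.2%. That makes 200 minutes plus handling. Each supernatant gets serum to 10%. Rounds 4–8 are my likely stock, after filtering and a 30%/65% Percoll gradient.

Won't such long digestion bring out stroma? After Percoll and plating, I should expect little. My bigger concern is early cells carrying both cytokeratin 7 (CK7) and vimentin, which CK7 alone would pass. I will therefore co-stain after 24 hours on collagen and divide CK7-positive, vimentin-negative cells by total nuclei, aiming for at least 90%.

The cutoff rests on thin evidence, and stirring might move it. On Thursday I will keep all eight harvests separate and compare purity, yield, attachment and thaw recovery. Falling yield or rising vimentin-only cells will tell me where to stop in future.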